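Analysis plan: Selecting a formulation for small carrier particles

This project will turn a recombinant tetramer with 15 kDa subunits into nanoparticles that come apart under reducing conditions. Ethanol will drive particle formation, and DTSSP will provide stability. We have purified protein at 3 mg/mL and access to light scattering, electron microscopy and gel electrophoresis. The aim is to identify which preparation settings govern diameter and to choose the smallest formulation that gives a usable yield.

The usual first move would be to put DTSSP in every starting mixture and screen ethanol ratios, assuming that generous crosslinking halts growth. That screen could miss the best condition entirely. Early DTSSP can increase diameter with dose, possibly through bridging, while the ethanol ratio has little influence. Our primary comparison will therefore concern when DTSSP is added and how much.

**Reference batches.** We will deliver 4 mL of absolute ethanol at 1 mL/min into 1 mL of crosslinker-free protein in phosphate-buffered saline, stirred at 600 rpm at room temperature. Particles will be collected (15,000 × g, 15 minutes), sonicated into 1 mL of amine-free buffer and stirred with 5 mM DTSSP (one hour, 4 °C). After quenching (30 mM Tris, pH 7.4, 15 minutes), they will be pelleted (20,000 × g, 30 minutes, 4 °C) and sonicated into buffer.

**Dose series.** Other batches will contain 0.5, 1 or 2 mM DTSSP during desolvation at the same 4:1 ratio, with identical later handling. Molar excess per subunit is DTSSP (mM) × subunit mass (kDa) ÷ protein (mg/mL), giving 2.5, 5 and 10.

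**Solvent check.** The reference will also be made at 3:1 and 5:1.

**Measurements.** Each condition will be prepared independently three times and sized in one aqueous buffer. We will record protein recovery, use micrographs to separate true enlargement from clumping, and verify dissociation to monomers on reducing gels.

**Analysis and decision.** Diameter will be plotted against early molar excess, with the reference at zero. No slope will be assumed, because the trend is known from only one protein and has no general calibration. The plot will not be used to predict effects of the later fixation dose. We expect to select the reference. If its cores redissolve, we will take the lowest early dose that preserves them.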